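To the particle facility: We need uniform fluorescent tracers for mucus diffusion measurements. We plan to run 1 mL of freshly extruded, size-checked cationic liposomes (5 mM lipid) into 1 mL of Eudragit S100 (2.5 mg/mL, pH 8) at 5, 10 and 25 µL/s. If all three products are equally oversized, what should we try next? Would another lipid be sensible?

Reply: A poor starting stock would be most people's suspect, but your size check after extrusion covers that. We would look at the long interval during which finished particles mingle with unfinished ones. When finishing reverses the charge, those groups attract. For at least 40 seconds, your positive vesicles will be landing among negative, S100-covered ones, and probably binding them. Equal sizes could thus lead you to discard a perfectly good lipid.

Three slow rates can all produce the same aggregation, so try a nearly instantaneous addition next. Put the milliliter into the excess polymer in four seconds, and separately in a single quick push, with stirring at 1000 rpm for 30 minutes on ice. Send us replicates and uncoated stock for size and polydispersity. If they remain large, bracket your S100 concentration, say at 1.25 and 4 mg/mL. Too little causes clumping, but going higher may not help, so send both.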